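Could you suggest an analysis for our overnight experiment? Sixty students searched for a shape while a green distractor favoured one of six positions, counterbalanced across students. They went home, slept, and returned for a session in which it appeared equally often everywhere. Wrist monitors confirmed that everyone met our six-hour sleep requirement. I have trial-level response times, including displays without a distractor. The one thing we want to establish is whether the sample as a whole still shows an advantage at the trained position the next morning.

Use an ordinary paired comparison. Had you wanted to correlate each student's advantage with sleep duration, you would need the distractor-free displays to adjust for capture, because more distractible people have more to suppress. You would also need to see whether reliability survived removing bivariate outliers. Your question is about the whole sample, though, so nothing depends on ranking students. Average each student's correct morning responses for distractors at the trained position and at the other positions, run a paired t test, and give the mean advantage with its interval.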